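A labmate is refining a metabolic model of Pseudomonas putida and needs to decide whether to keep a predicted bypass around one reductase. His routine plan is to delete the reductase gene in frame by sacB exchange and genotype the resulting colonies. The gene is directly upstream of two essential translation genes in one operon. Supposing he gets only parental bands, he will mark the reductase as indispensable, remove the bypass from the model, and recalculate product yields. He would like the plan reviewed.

The weak step is going from parental bands to an indispensable enzyme, and every recalculated yield would inherit it. With essential genes downstream, a dispensable gene can defeat in-frame deletion although a co-oriented resistance cassette replaces it. The grounds are practical experience, never expressed as recovery rates, at one locus in P. aeruginosa PAK. In P. putida it is a possibility he should design around.

His deletion might reduce expression of the translation genes, for example by removing an internal promoter. Alternatively, a viable unmarked mutant might be scarce enough to miss. Neither outcome would show that the bypass is absent.

The main revision is to add a second sacB construct, with aacC1 between flanks of about 0.5 kb and transcribed in the operon's direction. He should isolate integrants of both constructs and resolve them concurrently on LB agar with 10% sucrose, without gentamicin. About 50 segregants from each should go through colony PCR, with loss of the vector marker confirmed.

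If in-frame mutants emerge, he should check expression of the translation genes and proceed with them. If none does, his first resort should be the retained cassette, taken from that screen or from a further sucrose counterselection and verified in the same way. It is reasonable, though untested, to use a cassette that has its own promoter and lacks a terminator, include gentamicin in that further round, forgo excision, and measure downstream transcripts.

Before entering any mutant growth defect into the model, he should show that the reductase gene by itself corrects it. Otherwise he risks fitting a metabolic parameter to impaired translation.

He should keep the bypass in the model while screening both designs, and record the reductase as dispensable on LB as soon as either produces a verified null.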